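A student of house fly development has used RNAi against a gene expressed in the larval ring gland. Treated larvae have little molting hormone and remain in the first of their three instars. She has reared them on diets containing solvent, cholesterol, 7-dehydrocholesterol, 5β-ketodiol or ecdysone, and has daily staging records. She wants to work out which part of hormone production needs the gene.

Hormone output depends on both substrate and enzyme activity. RNAi leaves some activity, so added sterol can raise output wherever the weakness lies, often enough for one molt. Exceeding solvent at second instar therefore cannot establish position.

Continued development demands fuller restoration. Hence, record final stages and calculate, from third-instar fractions, (precursor − solvent)/(ecdysone − solvent).

If supply is limiting, cholesterol scores near one and development finishes. If one reaction is limiting, scores leap just beyond it. If many are, scores rise progressively.

This reasoning rests on a few Drosophila knockdowns, so verify it against house fly enzyme expression.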